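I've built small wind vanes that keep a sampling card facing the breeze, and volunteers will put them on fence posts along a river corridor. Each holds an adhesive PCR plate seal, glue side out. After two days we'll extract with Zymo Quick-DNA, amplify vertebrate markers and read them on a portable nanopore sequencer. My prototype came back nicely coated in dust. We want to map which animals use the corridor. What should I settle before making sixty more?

Settle what goes in the holder and how you extract it. Your vanes and sequencer still depend on clean PCR, and visible dust does not promise that. Plate seal extracts tend to give several off-target bands whichever kit or primer pair you choose. Altering lysis time or removing inhibitors is unlikely to rescue them. Amplify your prototype's extract and run a gel before buying library reagents.

Refit the vanes with 7.5 cm squares of dry sterile cotton gauze, leaving them open to falling particles too. Switch to DNeasy Blood & Tissue as well, because keeping Zymo could cost nearly half your taxa.

Aim for over a dozen collectors per reach, and store them at −20°C after exposure. Lyse each intact for an hour without beads, then elute in two 50 µL portions. Run both general vertebrate primers and mammal primers with a human blocker.

This advice rests on limited field experience with hanging collectors, so first try equal-sized materials on neighbouring vanes, randomise the kits, and compare wild taxa per collector.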